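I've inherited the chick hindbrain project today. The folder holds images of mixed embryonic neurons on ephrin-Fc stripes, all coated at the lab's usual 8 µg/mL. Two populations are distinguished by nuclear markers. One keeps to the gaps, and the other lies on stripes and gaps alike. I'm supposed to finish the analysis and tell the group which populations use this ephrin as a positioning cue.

I can report avoidance for the first population, but the second is still an open question. It is tempting to treat the avoiders as proof that there was enough protein. If the others respond by stopping, though, they could need considerably more before they stay put.

So I need new coverslips at 40 µg/mL or above, run with 8 µg/mL on the same cell preparation. I'll precluster both, remembering that the antibody needn't rise fivefold, and match Fc controls to each in molarity and antibody. For each marker I'll convert soma counts to densities and compute D_on/(D_on + D_off). Pooling could cancel opposite preferences. I'll only trust a dose whose control sits around 0.5.

Should the second population gather on the stripes, I'll use time-lapse imaging to see whether it really stops. Should it stay even, I'll compare a downstream phosphorylation signal on and off stripes, and go higher if that differs.

The fivefold step rests on limited experience with mouse EphB1. These chick cells may truly be indifferent, which is why I need my own titration.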